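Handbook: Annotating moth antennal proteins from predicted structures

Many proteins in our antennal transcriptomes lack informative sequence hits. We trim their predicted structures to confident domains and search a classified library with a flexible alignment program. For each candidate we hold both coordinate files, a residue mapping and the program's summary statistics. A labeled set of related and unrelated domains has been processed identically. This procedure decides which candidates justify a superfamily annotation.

A hasty annotation based on the RMSD after bending would credit some moth proteins with false relatives. Helices and hairpins recur in unrelated domains, and positioning them one by one hides their different layouts. Restricting or charging for bends does not cure this. Steps 2 and 3 are the essential remedy.

1. Save the N mapped residue pairs. Where available, take the mapping before any last extension under a rigid distance cutoff, since that alters both scoring features.

2. Drop all fragment transformations and look up the mapped Cα atoms in the unbent input files, which preserve the layout.

3. Superpose once, so that all fragments must agree. Subtract each set's centroid to obtain column vectors aᵢ and bᵢ. Decompose H = Σ bᵢaᵢᵀ by SVD as USVᵀ, and use R = V diag(1, 1, det(VUᵀ)) Uᵀ.

4. Evaluate RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N) without pruning, because distant pairs are evidence. It should generally exceed the bent value for the same residues. If it doesn't, check which files you loaded.

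5. Allow for length with s = RMSD − mN. On labeled training pairs, pick the m and upper cutoff that remove the most unrelated domains while keeping, say, 90% of relatives.

6. For a p-value, compute z = (s − μ)/σ using the mean and standard deviation of random unrelated pairs. Take the lower normal tail only after confirming that their scores look normal.

7. Compare rigid and bent true negative rates at matched sensitivity on superfamilies excluded from training, because the size of the gain is uncertain. Tally difficult decoys apart from the easier random pairs.

8. Examine candidates with large hinge movements and consider scoring their parts separately, as one fit can punish real relatives. Mark annotations as tentative where a shared fold alone could explain the match, since the score is unproven there.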